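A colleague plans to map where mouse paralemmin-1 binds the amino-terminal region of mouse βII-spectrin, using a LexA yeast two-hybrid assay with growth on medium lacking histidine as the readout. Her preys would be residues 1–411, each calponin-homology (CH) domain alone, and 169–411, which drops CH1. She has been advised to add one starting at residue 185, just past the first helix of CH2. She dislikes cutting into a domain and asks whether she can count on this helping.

Yes, for this pair in the LexA system she can. Residues 1–411 give no signal with paralemmin-1, and 169–411 gives only a weak one. Removing the first CH2 helix as well, to make 185–411, gives a strong signal. Her tidy domain cuts retain an element that suppresses the readout, so the present panel could lead her to underrate or dismiss the interaction. She should clone 185–411, run it beside 169–411 against both bait and empty bait vector, and use 185–411 as the starting point for her map.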